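A hasty reader counts a bacterial gene as active whenever its variable repeat keeps the reading frame intact. Yet three extra bases add an amino acid, which can abolish detectable enzyme activity for unknown reasons. Meeting the first requirement is mistaken for meeting them all, and active isolates are overcounted.

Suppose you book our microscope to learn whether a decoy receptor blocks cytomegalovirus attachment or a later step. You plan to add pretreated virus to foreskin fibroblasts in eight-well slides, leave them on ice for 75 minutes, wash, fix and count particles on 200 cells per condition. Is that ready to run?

Not yet, because this too tests an easy first requirement, which can be met while a harder one fails. Like the intact frame, cold binding promises only so much. It probably reports mostly tethering to heparan sulfate, so you could overestimate attachment and wrongly blame a later step.

An inhibitor with no effect on ice can halve the particles retained at 37°C, although the evidence comes from just one. Add an arm in which cells receive virus at 37°C for 20 minutes, then medium with the same treatment for 100 minutes. Count surface and internal particles together. Label capsid and envelope separately, scoring envelope-free capsids as penetrated. Report a purely post-attachment block only if both binding counts hold while the penetrated fraction falls.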